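A vesicle lights up with an antibody to all forms of a protein, but not with one to its precursor. That suggests cleavage, yet it also happens in cells without detectable cleaved protein, possibly because folding or a partner conceals the precursor's site.

Similarly, histidine-tagged proteins fused to positively charged peptides can run through the nickel column meant to catch them, possibly because the tag is tucked away. Overnight incubation with mild detergent improves capture. In neither case does failure to bind prove absence.

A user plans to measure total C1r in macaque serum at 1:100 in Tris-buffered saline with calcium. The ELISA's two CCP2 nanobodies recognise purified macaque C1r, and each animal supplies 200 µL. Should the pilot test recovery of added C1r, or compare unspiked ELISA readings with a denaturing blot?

Added protein is free, whereas the resident protein belongs to an assembly, which may bury its recognition sites. Here CCP2 corresponds to the precursor site or tag, and the calcium-dependent C1 complex is the possible cover. A spike could be recovered well while the animal's own C1r is undercounted.

We recommend the blot comparison. In human serum, CCP2 nanobodies can fail despite binding purified protein tightly, probably through masking. In macaques that is only a suspicion. Because calcium holds C1 together, use chelation rather than detergent: include serum and standards diluted in 5 mM EDTA, omitting calcium. If only the serum signal rises, adopt that diluent.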